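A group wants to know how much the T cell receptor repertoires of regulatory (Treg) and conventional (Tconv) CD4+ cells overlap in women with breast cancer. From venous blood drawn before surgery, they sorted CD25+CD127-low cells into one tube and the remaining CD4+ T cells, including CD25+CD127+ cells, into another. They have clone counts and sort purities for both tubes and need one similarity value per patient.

Hastily relabeling the CD25+CD127+ cells as regulatory would misplace conventional clones. Inside breast tumors, such cells can resemble Tregs and inflate overlap when counted as Tconv. These came from blood, where they are mostly conventional, so the two tubes stand.

Sequencing samples each clone at frequency p in Tregs and q in Tconv. One draw from each tube therefore matches with probability Σpq. Dividing by the average within-tube matching probability gives Morisita–Horn similarity, 2Σpq/(Σp² + Σq²). Calculate this per patient, and check whether sort impurity explains the shared clones.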